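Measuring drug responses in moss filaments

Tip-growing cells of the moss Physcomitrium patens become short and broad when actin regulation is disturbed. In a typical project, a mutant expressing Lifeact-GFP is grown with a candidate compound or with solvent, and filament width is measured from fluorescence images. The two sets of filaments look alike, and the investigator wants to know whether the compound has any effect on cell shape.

Most people would test the width difference and declare the compound inactive. However, Lifeact alters actin dynamics and may partly correct both groups, leaving little to rescue. The evidence comes from one yeast mutant, so check it in moss. Grow wild type and mutant, each with and without reporter and compound, and measure calcofluor-stained cells. For each replicate, calculate untreated minus treated width. Subtract the tagged mutant's value from the untagged mutant's, and report a confidence interval. If the reporter shifts either baseline width or response, rely on untagged plants and examine actin with phalloidin.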